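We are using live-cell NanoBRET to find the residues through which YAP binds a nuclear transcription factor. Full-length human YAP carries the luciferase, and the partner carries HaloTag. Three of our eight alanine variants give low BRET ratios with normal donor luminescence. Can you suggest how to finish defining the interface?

Your YAP still contains S127, whose phosphorylation promotes retention in the cytoplasm. A substitution that increases this phosphorylation could lower BRET without touching the interface. Confirm the numbering, then plate all eight variants with and without S127A, alongside wild type and S127A alone. Measure phospho-S127 relative to total tagged YAP in matched wells. Reference each variant's BRET to its own background, because S127A may raise the signal by itself. Higher phosphorylation with rescue by S127A indicates a probable regulatory effect. Variants that stay low on both backgrounds remain interface candidates, subject to folding checks.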